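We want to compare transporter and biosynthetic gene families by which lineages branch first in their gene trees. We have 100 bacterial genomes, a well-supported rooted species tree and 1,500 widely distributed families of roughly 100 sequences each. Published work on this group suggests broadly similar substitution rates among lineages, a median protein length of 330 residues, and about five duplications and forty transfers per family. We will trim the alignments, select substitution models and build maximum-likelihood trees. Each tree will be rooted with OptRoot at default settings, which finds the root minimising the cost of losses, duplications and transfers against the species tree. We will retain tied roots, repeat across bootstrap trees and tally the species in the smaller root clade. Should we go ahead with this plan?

Trimming removes signal along with noise, and 330 residues will leave some short branches unresolved among 100 sequences. Reconciliation reads those errors as extra events, but your bootstraps should expose much of that instability. Five duplications per family are less worrying, since they are few and ancient ones can help locate a root.

The transfers matter more. A rooted tree of 100 sequences has 99 internal nodes, so forty transfers is a large share of its history. OptRoot uses transfers to explain conflict, but they also let it accommodate a wrong root cheaply. At the default costs of one per loss, two per duplication and three per transfer, your typical family costs around 130 before losses. Moving the root changes only the nodes along the path between the two positions, often shifting that total by just a few points. One misplaced branch can contribute as much, so a wrong root can easily win outright, and retaining ties will not recover the right one.

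The species tree, besides supplying the reference, also shapes which answers are cheap. Your tally could therefore partly reflect its deepest splits, or lineages conveniently explained as transfer recipients. Bootstraps reuse the same tree and costs, so they can repeat this bias with high support. If transporters and biosynthetic genes differ in transfer frequency, unequal rooting error could masquerade as a biological difference.

Branch lengths, which OptRoot ignores, offer a way out. With broadly similar rates, tips should lie roughly equally far from the true root, and a transfer does not alter the time elapsed since that ancestor.

I would change the rooting step before you proceed, as I am fairly confident it is the weak link. Use minimal ancestor deviation rooting as your primary method, keeping the bootstraps. Because individual genes can depart from clocklike behaviour, first check its accuracy on simulated alignments matching your lengths, rate variation and the transfer frequencies of both classes.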